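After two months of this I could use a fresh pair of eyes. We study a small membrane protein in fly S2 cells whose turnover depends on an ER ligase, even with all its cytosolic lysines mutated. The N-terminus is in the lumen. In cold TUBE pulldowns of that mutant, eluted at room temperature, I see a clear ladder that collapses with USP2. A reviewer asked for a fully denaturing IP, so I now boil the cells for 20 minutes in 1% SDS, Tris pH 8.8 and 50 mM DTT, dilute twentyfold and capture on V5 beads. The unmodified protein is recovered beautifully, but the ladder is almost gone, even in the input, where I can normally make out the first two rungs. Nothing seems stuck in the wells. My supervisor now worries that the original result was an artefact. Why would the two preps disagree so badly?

My best bet is that the ubiquitin is attached to serine, threonine or cysteine, and your denaturing prep removes it chemically. Cysteine thioesters are readily cleaved by hot DTT, and serine and threonine esters hydrolyse with heat at alkaline pH. With no cytosolic lysines or N-terminus available, these are the expected acceptors, and ER ligases are known to use them. Loss from the input puts the problem before capture, and the clean wells argue against aggregation.

To test this, split a cold TUBE eluate, denatured in SDS at room temperature, into four. Leave one part untreated at neutral pH, give one 50 to 100 mM DTT at neutral pH, give one 0.1 M NaOH for 30 minutes at 37 °C, and boil the last in your new buffer. Neutralise, run without further heating or reduction, and blot for V5. Loss with DTT indicates cysteine, while DTT resistance with alkali sensitivity indicates serine or threonine. Include a lysine-linked conjugate, such as K48 chains, which should survive.

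For the reviewer, lyse in 1% SDS at pH 6.5 to 7 with 20 mM fresh NEM and no reductant, at room temperature. Add 8 M urea if you want more stringency. Shear the DNA, dilute twentyfold into cold Triton buffer with NEM, capture, and elute in nonreducing sample buffer at room temperature. Use a Bis-Tris gel, and check your sample buffer, since common LDS formulations are around pH 8.5.

If the eluate's ladder survives every treatment, suspect deubiquitination during harvest, which TUBEs protect against, and add NEM to the wash. Your supervisor's concern would fit a ladder detected only with anti-ubiquitin, which could belong to a binding partner, but USP2-sensitive rungs detected through V5 are strong evidence that your protein itself is modified.

Then mutate the cytosolic cysteines, the serines and threonines, or both in the lysine-free background. Losing the ladder and stabilising the protein would turn this objection into a nice addition to the paper.

If you also try mass spectrometry, omit thiols such as DTT and search for GlyGly on C, S and T as well as K. Both linkages can survive in-gel digestion when abundant, which you can check with a charged E2 and its active-site serine mutant. Scarce cellular sites may still be missed, so finding nothing wouldn't rule them out.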